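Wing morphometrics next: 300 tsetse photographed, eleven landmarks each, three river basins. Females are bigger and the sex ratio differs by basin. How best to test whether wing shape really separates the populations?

I'd use a Procrustes ANOVA that tests basin after accounting for sex and size. You need both, because Procrustes scaling leaves size-related shape differences (allometry) in the data, and the sexes can differ in shape even at the same size.

Use one wing per fly, from the same side or mirrored, align all 300 together and check outliers for swapped landmarks. In R's geomorph, run gpagen, then procD.lm with shape ~ log(centroid size) + sex + basin, using type II sums of squares and 9,999 permutations. Test the basin-by-sex and basin-by-size interactions too. If the first matters, analyse the sexes separately, and if the second does, compare basins at a size they all share. Follow with pairwise comparisons and a Holm correction, and report basin's R², since trivial differences can be significant with 300 flies.

To see whether shape really separates them, run a discriminant analysis with leave-one-out cross-validation and equal priors, estimating the sex and size corrections within each training set. Eleven landmarks give 18 shape dimensions, so use the 18 non-zero principal components, or fewer if a basin is thinly sampled. Compare mean per-basin accuracy with chance, about 33%, by shuffling basin labels within sex. Roughly, 45% means heavy overlap and 80% means useful separation. Canonical variate plots flatter the differences, so keep them for illustration.

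Then repeat the analysis within each sex, which is also the easiest route if you prefer MorphoJ. The same pattern in both is your most persuasive evidence that sex ratio isn't responsible. If you have several sites per basin, treat site as the replicate and leave out whole sites when validating.

Before any of this, redigitise 30 wings blind to check that measurement error is small beside the basin differences, especially if each basin had its own photographer. Shape also responds to developmental conditions, so you'd need microsatellites or SNPs before calling the populations isolated.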